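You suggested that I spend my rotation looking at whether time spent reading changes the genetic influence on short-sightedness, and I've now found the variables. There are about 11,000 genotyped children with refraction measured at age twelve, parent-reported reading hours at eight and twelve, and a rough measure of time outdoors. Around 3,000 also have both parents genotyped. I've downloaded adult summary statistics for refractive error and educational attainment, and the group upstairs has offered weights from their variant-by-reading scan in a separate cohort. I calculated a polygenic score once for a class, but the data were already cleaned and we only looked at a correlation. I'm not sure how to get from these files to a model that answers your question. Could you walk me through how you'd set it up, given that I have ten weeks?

I'd test whether reading modifies a refractive error polygenic score's effect.

1. Weeks 1 to 3: Clean genotypes in PLINK, align alleles, calculate ancestry components and keep unrelated children.
2. Weeks 4 and 5: Build the score with LDpred2-auto and confirm it predicts refraction.
3. Weeks 6 and 7: Regress refraction on score, reading at eight (less influenced by myopia) and their product, using robust errors. Include sex, age, outdoor time and ten ancestry components, plus their interactions with score and reading.
4. Week 8: Add the education score likewise, then parental scores in the trios to probe family confounding, expecting wide intervals.
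5. Weeks 9 and 10: Check the interaction survives transforming refraction, and write up.

If time allows, build a second score from upstairs' weights and test its interaction with reading. A signal could also reflect myopia modifying genetic effects on reading. Putting a polygenic score for reading in the product helps check direction, but would probably lack power here.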